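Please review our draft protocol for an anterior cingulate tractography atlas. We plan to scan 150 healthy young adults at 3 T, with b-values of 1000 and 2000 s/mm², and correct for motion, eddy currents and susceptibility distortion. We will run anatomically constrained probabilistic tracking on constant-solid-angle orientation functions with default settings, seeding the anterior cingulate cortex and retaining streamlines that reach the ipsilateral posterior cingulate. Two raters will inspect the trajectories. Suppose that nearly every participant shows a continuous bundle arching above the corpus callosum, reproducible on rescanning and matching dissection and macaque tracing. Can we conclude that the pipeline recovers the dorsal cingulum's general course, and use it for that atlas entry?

The claim to be tested is that the pipeline recovers the general course of a large, known bundle. Tractography does this best where fibres are coherent, the bundle spans several voxels, and the tissue is normal enough for reliable segmentation. The dorsal cingulum in healthy young adults meets these conditions well.

The first risk is the neighbouring corpus callosum, which shares boundary voxels with the cingulum and could divert streamlines. Its fibres run roughly at right angles to the cingulum there, a favourable geometry for orientation functions at these b-values. Streamlines diverted across the midline would also generally fail the ipsilateral endpoint requirement.

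The second concerns the defaults. Some constant-solid-angle implementations expect a single shell, so supplying two could degrade the orientation estimates. That would matter for shallow crossings or quantitative comparisons, but the dominant direction of a coherent bundle is forgiving, and an error large enough to alter its course would show up as disagreement with the known anatomy.

The third is that selecting streamlines by their endpoints can produce a convincing false pathway, and rescanning would reproduce a systematic error. However, the endpoints do not dictate the intervening route, and that route agrees with dissection and macaque tracing, neither of which depends on diffusion modelling. Species differences could affect particular terminations, but the human dissection supports the arch itself.

Finally, many cingulum axons join and leave along its length, so a continuous streamline may splice together several shorter fibres. This would undermine a claim that individual axons span the whole distance, or that streamline counts measure connection strength. An entry describing the bundle's course makes neither claim.

Given the supposed results, there is little risk that the recovered course is an artefact. The pipeline can be said to recover the dorsal cingulum's general course and can be used for that atlas entry as planned.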